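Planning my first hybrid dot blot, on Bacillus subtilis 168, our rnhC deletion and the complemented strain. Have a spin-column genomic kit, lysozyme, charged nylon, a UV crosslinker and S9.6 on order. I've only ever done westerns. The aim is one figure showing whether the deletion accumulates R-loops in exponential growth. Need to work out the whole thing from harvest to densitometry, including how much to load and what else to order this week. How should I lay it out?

Put all three strains on one membrane, with three independent cultures each, all treated with RNase III, with and without RNase H. S9.6 also binds double-stranded RNA, which survives kit preps and may itself rise in the deletion and fall with complementation, mimicking R-loops.

This week, order E. coli RNase H, RNase III, RNase T1, a fluorescent dsDNA assay and an anti-dsDNA antibody. Your anti-mouse HRP and ECL will do.

- Harvest 10 ml at OD600 0.4 to 0.5 on ice. Lyse with lysozyme (10 mg/ml, 15 to 30 minutes, 37°C) and follow the kit, omitting RNase A, which can degrade hybrids.
- Treat with RNase III (about 2 U per 300 ng, three hours, 37°C) and T1. Split, incubate 2 µg with or without 10 U RNase H in its buffer for an hour at 37°C, then clean up and quantify.
- Spot 200, 100 and 50 ng in 2 µl, undenatured, on two membranes. Dry and crosslink at 120 mJ/cm².
- Block in 5% milk, probe one with S9.6 (1:1,000, overnight, 4°C) and the other with anti-dsDNA, then finish as for a western.
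- Measure background-subtracted integrated density at an unsaturated loading in the linear range. Divide by dsDNA signal, subtract each culture's own RNase H-treated value and plot relative to wild type.

Accumulation should appear as more RNase H-sensitive signal in the deletion, reversed by complementation. RNase H-treated spots should be nearly blank, so digest longer if they aren't. Pilot one culture per strain first, adding an undigested aliquot to gauge RNA's contribution. Go up to 500 ng if faint, and remember inducer if your complement needs it.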